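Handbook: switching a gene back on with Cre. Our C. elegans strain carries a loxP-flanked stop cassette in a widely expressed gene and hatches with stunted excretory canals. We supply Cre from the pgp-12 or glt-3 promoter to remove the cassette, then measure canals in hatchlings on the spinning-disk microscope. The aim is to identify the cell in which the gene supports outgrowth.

1. Image reporters for your exact promoter fragments in whole embryos, from before outgrowth until hatching. This matters most, because pgp-12 and glt-3 reporters also label other embryonic tissues, and even brief Cre expression can restore a gene permanently. That extra expression has only been described qualitatively, so match your copy number.
2. Repeat with the 785 bp upstream of the T28H11.8 start codon, whose activity has been detected only in the excretory cell. Its reporter appears at the threefold stage, so failed rescue may mean late restoration.
3. Test necessity by expressing ZIF-1 from that fragment in animals whose endogenous protein carries ZF1. Confirm that the protein disappears from this cell and remains next door.
4. Score hatching and canals in driver-only and tag-only, no-driver controls. Native ZIF-1 destroys tagged protein in early somatic cells, so use zif-1(gk117) if it is needed then.
5. Until confirmed, record the rescue as consistent with cell autonomy, since other embryonic tissues may have contributed.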